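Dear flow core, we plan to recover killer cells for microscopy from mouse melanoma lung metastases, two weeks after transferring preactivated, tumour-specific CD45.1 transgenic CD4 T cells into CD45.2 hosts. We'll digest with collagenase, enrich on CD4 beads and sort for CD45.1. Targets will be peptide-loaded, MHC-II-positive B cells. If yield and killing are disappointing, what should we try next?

Most people would question whether the targets can present antigen, but yours have both MHC-II and peptide. We would look at the step that admits only cells with a textbook trait, since atypical members then disappear untested. Water laboratories likewise miss real Legionella by insisting that it need cysteine, which some isolates, for unknown reasons, can grow without.

Your beads impose such a condition. In this model, many donors lack CD4 within a week. They have more granzyme and kill better, although they co-produce cytokines less often. Your preparation would therefore look smaller, less cytotoxic and more polyfunctional than the real population.

Skip the beads, gate live singlets on CD45.1, and only then sort CD4-positive and CD4-negative fractions. Before imaging, test each against equal numbers of differently labelled cognate-peptide and irrelevant-peptide targets, starting at ten effectors per target for 16 hours.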